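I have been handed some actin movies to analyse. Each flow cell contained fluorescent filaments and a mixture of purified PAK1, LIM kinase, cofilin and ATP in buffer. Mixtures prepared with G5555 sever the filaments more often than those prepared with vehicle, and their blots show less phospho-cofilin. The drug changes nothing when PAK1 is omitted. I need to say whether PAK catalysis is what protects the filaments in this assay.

Could inactive PAK be doing something extra? In fibroblasts it seems to build up as a scaffold and overstimulate PI3K. Reports are mixed, so with cells I would check phospho-AKT and cortactin rings myself and try PI3K co-inhibition. These mixtures, though, contain no PI3K or lipid, so that route cannot operate.

I will count breaks per micrometre of filament per minute and compare drug with vehicle across independent preparations. If the increase holds, I will report that protection in this mixture depends on PAK catalysis.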